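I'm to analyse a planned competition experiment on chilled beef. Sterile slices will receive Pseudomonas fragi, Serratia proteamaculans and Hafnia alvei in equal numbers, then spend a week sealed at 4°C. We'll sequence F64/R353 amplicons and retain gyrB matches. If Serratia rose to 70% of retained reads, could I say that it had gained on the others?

I'd be describing a community after filtering its reads, which makes me pause. A filter can manufacture a winner by removing more from its rivals. For that, though, there must be genuine signal in the discard pile. In naturally contaminated meat there is: many Firmicutes give mostly parE with these primers, and are undercounted severalfold unless both genes are summed.

These slices start sterile, and all three species are Proteobacteria, which yield only gyrB. There is no parE product to lose.

I'll keep the standard gyrB assignment and divide each species' count by the total. A consistent rise to 70% would support saying that Serratia had increased its share.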